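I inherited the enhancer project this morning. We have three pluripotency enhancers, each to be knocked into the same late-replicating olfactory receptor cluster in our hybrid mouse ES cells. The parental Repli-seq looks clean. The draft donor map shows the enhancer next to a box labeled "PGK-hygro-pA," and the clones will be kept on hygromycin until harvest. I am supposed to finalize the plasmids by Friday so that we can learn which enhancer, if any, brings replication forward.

A silent late domain can replicate earlier just because of the promoter on a resistance gene. So which PGK is in that box? The mouse version can cause a partial advance by itself, which could make all three enhancers look active. CAG would be worse. Human PGK gives resistance and usually leaves timing alone, so I'll sequence the plasmid and put that one in if necessary.

It needs a short, terminated transcript that doesn't face into a long gene, or it can advance timing too.

The direct evidence for this ranking is narrow, so I'll add a fourth line with no enhancer. Each line gets one edited allele and biological replicates. From log2(early/late) in 50-kb bins, I'll take edited allele minus homolog, then subtract the parental difference. The fourth line should sit at zero within replicate noise, and I'll use multiple S-phase fractions to be confident of that.

I also want allele-resolved nascent RNA to check readthrough. If the control moves, or an enhancer boosts transcription, the cassette comes out before I claim anything.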